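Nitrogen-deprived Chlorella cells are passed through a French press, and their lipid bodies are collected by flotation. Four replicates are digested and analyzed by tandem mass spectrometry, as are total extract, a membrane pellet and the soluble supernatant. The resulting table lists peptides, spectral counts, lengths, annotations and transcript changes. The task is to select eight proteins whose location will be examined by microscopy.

Spectral counts grow roughly with both a protein's amount and its length. For count C and length L, its share of a sample is therefore estimated by

A = (C/L) / Σ(C/L).

Enrichment is a quotient of two shares:

E = A(lipid bodies) / A(control).

Suppose a coat protein makes up a share s of true droplet protein, and true droplet protein makes up a share p of the floated material. The numerator is then about s × p, which shrinks as contamination grows. Meanwhile, total extract contains the droplets, and the other controls may receive stripped coat or stray droplets. E can thus sit near one against every control while A remains large. These mechanisms are plausible but unproven. Conversely, a trace contaminant can look exclusive merely by escaping detection in the controls.

It follows that high A must suffice for admission, and that a known coat protein's E can neither fix a threshold nor disqualify the preparation. This leads to the procedure.

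1. Establish that the marker is abundant and that stained droplets are intact.
2. Limit sampling noise by requiring at least two peptides and detection in all four lipid body replicates.
3. Average A over replicates and calculate E for each control, flagging zero denominators.
4. Admit proteins on any one ground: A in the highest 10%, any E above ten, exclusive detection, induction above fivefold, or homology pointing to lipid function.
5. Exclude obvious contaminants and assign most of the eight places by descending A. Neither induction nor a predicted anchor overrides this order, because droplet binding requires neither.
6. Where A is similar, prefer enrichment over all controls, while retaining a few abundant, unenriched candidates, especially coat-like ones.
7. Test fusions against a neutral lipid stain. Expect a minority to overlap, and remember that foreign hosts may lack necessary partners.

The algebra does not establish the cutoffs or the ranking, whose empirical support is sparse, so revise them as images accumulate. In cleaner material with strongly enriched markers, E may count for more.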